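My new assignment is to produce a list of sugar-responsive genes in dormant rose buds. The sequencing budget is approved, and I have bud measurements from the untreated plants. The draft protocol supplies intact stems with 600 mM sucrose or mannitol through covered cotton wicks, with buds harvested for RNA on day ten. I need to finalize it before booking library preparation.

My gene list depends on sugar actually entering the plant. Solutions of 300 mM or more can crystallize along wicks, covered or not, so unchanged expression could simply reflect failed feeding.

I will stay at 600 mM and deliver both solutions through the rachis, the main stalk of each bud's leaf. After removing every leaflet except the innermost pair, I will immediately submerge the fresh cut in solution, keep the tube filled, and recut 0.5 cm on day seven. Delivery beyond day eight is unverified, so I will track evaporation-corrected tube weights until harvest.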